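Respirometry is meant to reveal how much oxygen cells can consume when pushed. Fat cells grown at 31 °C outperform controls when both are assayed at that temperature, but at the conventional 37 °C they can seem to have gained nothing. Nobody knows what limits them. More generally, a sample's history can change which conditions show it at its best.

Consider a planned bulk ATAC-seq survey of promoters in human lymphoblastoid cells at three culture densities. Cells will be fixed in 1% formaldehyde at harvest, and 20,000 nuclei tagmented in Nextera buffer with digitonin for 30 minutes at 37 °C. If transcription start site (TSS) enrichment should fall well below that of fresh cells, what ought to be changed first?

Again a pretreated sample meets a convention set for untreated ones, so a mismatch can pass for poor quality. Fixation stands where cool adaptation stood, and the investigator might needlessly write off the harvests. Unlike the fat cells, however, these nuclei need warming, which the analogy could not predict.

Change the tagmentation temperature first. On the limited evidence available, 55 °C lifts TSS enrichment by about half in fixed nuclei, although it depresses it in native ones. Run matched aliquots at both temperatures for 30 minutes, without shaking. Judge them by TSS enrichment as well as reads in peaks, since the latter hardly moves. If the gain appears, use 55 °C at all three densities, accepting extra mitochondrial reads and a small loss at enhancers.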